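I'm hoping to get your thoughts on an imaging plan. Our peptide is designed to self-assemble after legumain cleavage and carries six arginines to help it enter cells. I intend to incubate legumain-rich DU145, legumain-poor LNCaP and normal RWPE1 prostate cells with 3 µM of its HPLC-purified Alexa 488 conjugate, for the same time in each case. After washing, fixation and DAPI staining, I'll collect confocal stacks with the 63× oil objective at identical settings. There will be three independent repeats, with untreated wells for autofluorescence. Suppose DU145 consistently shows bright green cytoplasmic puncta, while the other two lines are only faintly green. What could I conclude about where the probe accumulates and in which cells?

I'd start with whether supply could create the difference. Assuming 0.5 mL per well, 3 µM provides 1.5 nmol of probe. A hundred thousand cells occupy roughly 0.2 µL, so even hundredfold accumulation would consume only about 4%. Differences in cell number shouldn't starve one line of probe, and Alexa 488 stays fluorescent at lysosomal pH, so differences in acidity shouldn't hide it.

My next thought is that arginine-rich peptides cling to cell surfaces and can redistribute during fixation. A small free peptide crosses a cell in seconds, while fixation takes minutes, so there is time for it to move or wash out. But that artefact typically gives diffuse or nuclear and nucleolar staining. To explain this result, it would have to create discrete cytoplasmic spots repeatedly in just one of three identically handled lines, which I think unlikely. Optical sections under a micrometre thick should also separate most interior spots from surface deposits in cells several micrometres deep. A quick live-cell image would confirm the pattern.

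Then I wonder what a punctum represents. A vesicle 0.5 µm across holds roughly 100 molecules at 3 µM, and membrane binding could raise that tenfold or more. That is enough to look bright without any assembly, and with resolution around 200 nm, I couldn't tell a loaded vesicle from a cluster of nanoparticles. This limits the mechanistic claim, but either would be real accumulation.

I would conclude that, at this dose and time, DU145 cells accumulate and retain substantially more probe-derived label than LNCaP or RWPE1, in cytoplasmic puncta that are probably endosomes or lysosomes. That fits the legumain design, although the lines could also differ in uptake. To name the compartment I'd add a lysosomal marker, and to attribute retention to legumain I'd use an inhibitor or a non-cleavable analogue in DU145. Self-assembly would need its own evidence.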